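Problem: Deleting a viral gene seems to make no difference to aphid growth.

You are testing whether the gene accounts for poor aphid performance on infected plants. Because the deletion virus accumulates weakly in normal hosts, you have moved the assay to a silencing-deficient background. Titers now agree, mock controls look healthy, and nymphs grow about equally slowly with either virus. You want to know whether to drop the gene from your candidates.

Possible cause: The two infections may slow growth in different ways. Changing the host can expose a toxic effect of the intact virus while the deletion virus discourages feeding.

Diagnosis: Set up both viruses and a mock in normal and deficient hosts, confirming titers. Measure phloem ingestion by electrical penetration graph for 12 hours in about 15 adults per treatment. Separately, determine (ln final weight − ln initial weight)/days for at least 24 day-old nymphs per treatment over five days. Shift all of them to healthy wild-type plants and determine it again, always comparing with mocks from the same background.

Interpretation: Deterred aphids ingest less and recover after the move. Apparently poisoned aphids ingest as much or more and fail to recover. Leave other combinations unclassified, since recovery alone does not demonstrate deterrence.

Decision: Take intact virus in the normal host as your standard. Rule out the gene as a necessary trigger only if the deletion virus produces that same mechanism. An effect seen only in deficient plants cannot explain ordinary infection. The supporting evidence is narrow, so repeat this check for each host, strain and clone.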